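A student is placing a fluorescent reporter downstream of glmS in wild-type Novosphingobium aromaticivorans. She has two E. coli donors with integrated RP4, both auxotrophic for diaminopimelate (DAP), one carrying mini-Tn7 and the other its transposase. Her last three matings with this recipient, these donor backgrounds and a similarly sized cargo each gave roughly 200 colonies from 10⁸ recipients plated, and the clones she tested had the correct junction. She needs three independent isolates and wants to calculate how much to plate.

Keep the ordinary triparental mating, and plate about 10⁸ recipients from each of three separate spots.

To see why, follow one recipient. It becomes a resistant colony only if it receives both plasmids, makes enough transposase before they are lost, and inserts the transposon. Call the combined probability f. Plating N recipients then gives an expected f × N colonies, so f is estimated as resistant CFU divided by total recipient CFU.

Here f = 200/10⁸ = 2 × 10⁻⁶. Even a tenfold drop would leave about twenty colonies per spot, and she needs only one from each.

Trouble arises when f × N approaches or falls below one, as it can in wild-type Rhodobacter sphaeroides. There, an additional conjugal helper strain and transposase expressed beforehand in the recipient repay the effort. Her own counts show that recovery is already ample, so neither is called for.

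She should mate as before, select without DAP, count viable recipients without antibiotic, and confirm one isolate per spot by junction PCR.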